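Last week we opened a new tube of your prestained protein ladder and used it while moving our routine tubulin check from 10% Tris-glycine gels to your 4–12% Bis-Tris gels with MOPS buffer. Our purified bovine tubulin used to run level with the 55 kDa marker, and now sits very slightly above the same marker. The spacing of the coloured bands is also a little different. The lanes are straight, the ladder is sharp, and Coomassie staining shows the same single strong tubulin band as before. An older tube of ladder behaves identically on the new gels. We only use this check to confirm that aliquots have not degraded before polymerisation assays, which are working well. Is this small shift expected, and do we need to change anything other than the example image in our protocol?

Yes, the shift is expected, and your check is still doing its job. Prestained markers carry dyes that affect their mobility differently in different buffer systems, so their apparent molecular weights change between Tris-glycine and Bis-Tris with MOPS. Moving from a uniform 10% gel to a gradient also changes the band spacing.

The older ladder behaving identically rules out the new tube, while the single strong band and successful polymerisation assays indicate that the tubulin is fine. No further testing is needed.

When you replace the example image, I'd make two small edits to the protocol:

1. Record the new gel, buffer and running conditions, and label the markers using the ladder's apparent molecular weights for Bis-Tris with MOPS. The band you call 55 kDa may have a different assigned value in this system.
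2. Describe a passing aliquot as one strong band at the position shown in the new image, with no new lower bands or smearing. That will stop anyone rejecting good tubulin because it no longer lines up exactly with the marker.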